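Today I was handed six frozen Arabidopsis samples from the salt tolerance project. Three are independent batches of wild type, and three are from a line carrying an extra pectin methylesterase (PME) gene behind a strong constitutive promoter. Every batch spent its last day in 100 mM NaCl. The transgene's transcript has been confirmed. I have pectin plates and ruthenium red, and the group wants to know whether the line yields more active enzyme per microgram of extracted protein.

I need to load equal protein from both genotypes side by side on identical plates. Holding the assay conditions constant is what lets a larger halo indicate more extractable enzyme activity.

That comparison would mislead me if I were asking whether salt stimulates PME in the wall. Extraction replaces the ions around the enzyme, so I would then need salt in the gel and a measurement of wall methylesterification. Here, every batch had the same salt exposure, and the intended difference is enzyme abundance. Extra enzyme carries over into the extract, so the ordinary comparison answers the question.

I will extract all six samples in one buffer and load 5 µg protein per well in matching volumes, with boiled extract as a negative control. After a night at 37°C, I will stain the plates and compare halo areas, counting each batch as one replicate. A dilution series will show whether the halos still respond to loading. If the line consistently gives larger halos, I will report higher extractable PME activity.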